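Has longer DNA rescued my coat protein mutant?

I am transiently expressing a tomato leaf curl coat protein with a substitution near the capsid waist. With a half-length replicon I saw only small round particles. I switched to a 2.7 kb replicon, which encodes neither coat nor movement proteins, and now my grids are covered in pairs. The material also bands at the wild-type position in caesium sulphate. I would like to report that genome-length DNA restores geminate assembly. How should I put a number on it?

The usual measure is pairs divided by total particles, and it can make a completely defective mutant look normal. With full-length DNA, a protein that cannot build the geminate interface can still make abundant "doubles", which are two distinct isometric shells lying together. Your gradient cannot exclude them, because buoyant density mainly reflects the ratio of protein to DNA.

You need to score the junctions.

1. Express wild type and mutant in the same system with each replicon. Virions from a natural infection are the wrong control, since they are almost all geminate, while separately expressed wild-type protein also makes doubles and singles.

2. Purify and stain everything identically, as doubles seem to come apart easily.

3. Set your criteria on wild-type images, then score blind. A geminate (G) has a straight dividing line across its full width. A double (D) has two rounded outlines and no such line. Tally isometric singles (I) and ambiguous particles separately. This step decides your answer.

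4. Report G/(G + D + I) and G/(G + D). If you find no geminates among n particles, give 3/n as the approximate 95% upper limit.

5. If the junctions are hard to read, compare 2D class averages with a known geminate structure. Elongated particles tend to lie flat in stain, so 3D confirmation may need cryo-EM.

6. Revisit the half-length samples. If wild type makes geminates there, your singles-only result already suggests a defect.

If the mutant gives only doubles and singles while the control gives geminates, it forms shells but fails at the interface. You can claim rescue only if true geminates appear with the longer DNA. Until then, write "paired particles".

The mutant evidence behind this advice is limited and qualitative, and the counting scheme is unvalidated, so ask a colleague to rescore your images independently.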